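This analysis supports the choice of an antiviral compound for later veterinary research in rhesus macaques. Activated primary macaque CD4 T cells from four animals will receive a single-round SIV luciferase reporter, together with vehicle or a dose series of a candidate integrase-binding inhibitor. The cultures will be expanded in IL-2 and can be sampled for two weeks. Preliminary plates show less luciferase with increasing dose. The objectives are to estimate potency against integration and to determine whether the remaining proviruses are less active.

Most analysts would first count viral DNA after a week or more, once unintegrated forms have faded. However, dividing primary T cells that express a reporter appear to be outgrown, while silent proviruses persist. If the candidate also silences proviruses, vehicle cultures will lose more copies than treated cultures, flattening or reversing the curve. Neither an integration-specific assay on late samples nor normal cell counts will exclude this bias.

1. We will run vehicle, the candidate and raltegravir, matching the drugs by multiples of their IC50 values. Raltegravir represents reduced integration alone, although high doses can also leave stable, poorly expressed proviruses.
2. On day 3, we will measure integrated copies per cell, I(d,t) at dose d and day t, by nested Alu-LTR qPCR validated for macaque DNA and SIV and normalized to a single-copy gene. Total DNA qPCR would include unintegrated forms. We will measure protein-normalized luciferase in the same harvest.
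3. On day 7, we will repeat the qPCR on the same cultures.
4. The primary potency estimate will come from fitting I(d,3)/I(0,3) against dose. Vehicle-normalized day 3 luciferase divided by this ratio will estimate relative expression per provirus.
5. We will calculate retention as R(d) = I(d,7)/I(d,3). The factor R(d)/R(0) gives the inflation of residual integration at the late harvest. If it rises with dose, late copies and their expression will be reported as describing surviving proviruses only. If retention is similar across doses, late samples will be accepted.

Late DNA that falls with raltegravir but stays flat or rises with the candidate will favor selection over leftover unintegrated DNA. Altered integration sites could affect Alu-LTR detection, but this should largely cancel within each retention ratio.

Outgrowth is inferred from few human donors and may not apply to macaques, so we will examine retention in each animal. We will also sample days 2 and 4, because day 3 may already include some selection.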